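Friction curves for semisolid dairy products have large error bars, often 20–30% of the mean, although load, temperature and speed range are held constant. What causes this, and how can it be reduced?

Most of that scatter usually comes from the rubbing surfaces and from how the sample is loaded. Soft surfaces wear, absorb fat and retain protein, so each run changes the next. Use fresh elastomer from one batch for every run. Clean the ball with detergent, deionised water and ethanol, dry it, and handle it with gloves.

Sample history comes next, because stirring breaks the gel and releases whey. Test at a fixed age, stir identically (ten slow turns, for example), load a weighed amount without bubbles, and rest it for five minutes under a cover. Reload for every replicate.

Pooling consecutive sweeps can also inflate the error bars, since shear and warmth may keep changing the sample. Run three sweeps and average each separately across fresh loadings, pooling only if they agree for every product. Keep the first, which is closest to the intact product.

The contact can also run short of product as it is pushed aside, so keep it fully covered. Check the recorded normal force too, and lengthen each point if the readings have not settled.

To find your main source, run a stable oil five times, remounting fresh surfaces each time. Scatter above roughly 10% points to surfaces, alignment or load control, while tight oil curves point to the product or its handling.

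Around 10% is a reasonable target for dairy samples. If the slowest speeds remain noisy through stick-slip, compare averages over preset speed bands, using five loadings from each of three batches in random order.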